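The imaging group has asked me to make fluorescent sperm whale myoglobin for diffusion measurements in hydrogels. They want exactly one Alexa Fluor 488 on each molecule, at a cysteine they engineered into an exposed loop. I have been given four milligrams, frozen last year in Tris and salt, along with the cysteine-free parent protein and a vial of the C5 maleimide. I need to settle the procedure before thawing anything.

The usual routine is to add TCEP, add dye and accept a fluorescent product, but nothing in it shows that the thiol was ever free. After a year without reductant, this protein could be largely disulfide dimer, and such dimers can resist TCEP. Given long enough, maleimide would label lysines instead, and I could hand over something bright and functional with dye in the wrong places.

The step that matters most comes first. I will compare untreated and reduced aliquots by nonreducing SDS-PAGE, looking for dimer near 35 kDa. My starting condition is 10 mM DTT for 30 minutes at room temperature, and I will vary concentration and time if dimer remains. The evidence for TCEP resistance comes from cytochrome b5 and may not carry over, so TCEP gets a lane too.

Second, I will reduce the batch under whichever condition gives essentially all monomer.

Third, I will desalt thoroughly into phosphate near pH 7.4, because leftover DTT consumes maleimide. The dye must be ready so that I can label before the thiols reoxidize.

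Fourth, I will add a fivefold molar excess for two hours at room temperature, then remove free dye. The parent protein gets identical treatment and should stay nearly unlabeled. If incorporation is poor, I will revisit reduction and DTT removal without adding dye or time.

Fifth, I will count dyes. Dye concentration is A493, minus the heme contribution, divided by 72,000 M⁻¹ cm⁻¹ and the path length in centimeters. It should roughly equal the protein concentration. A fluorescent dimer that DTT splits would tell me that dye is attached somewhere other than the cysteine.

Sixth, I will locate the dye by tryptic digestion and tandem MS, since intact mass only counts it. I will allow +698.099 Da and the hydrolyzed +716.110 Da adduct on cysteine, lysine and the amino terminus. The batch goes out when only the cysteine carries dye.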